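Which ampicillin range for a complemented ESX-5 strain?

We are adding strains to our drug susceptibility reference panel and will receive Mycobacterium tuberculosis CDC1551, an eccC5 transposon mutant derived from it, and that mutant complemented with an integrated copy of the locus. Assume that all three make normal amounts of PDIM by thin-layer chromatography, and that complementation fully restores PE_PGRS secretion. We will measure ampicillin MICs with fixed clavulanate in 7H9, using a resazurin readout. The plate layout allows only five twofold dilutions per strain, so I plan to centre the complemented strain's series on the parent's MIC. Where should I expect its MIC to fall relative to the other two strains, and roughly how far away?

Centring on the parent assumes that whatever shifts the mutant's MIC is caused by the transposon and reversed by complementation, so we should ask how this mutant came to exist. ESX-5 is normally essential, or nearly so, in M. tuberculosis, probably because its substrates help nutrients cross the outer membrane. A leakier envelope can relieve that requirement. Recovering a viable eccC5 insertion may therefore have selected a background that was already unusually permeable, and our complemented strain would inherit that background.

Loss of PDIM would be the obvious explanation, and the chromatography excludes it. But that clears only one lipid, leaving other changes in the envelope possible. Restored PE_PGRS secretion tells us that the integrated locus works, so we needn't worry about poor expression. It cannot tell us whether a second mutation is present.

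Would such a change matter for ampicillin? With clavulanate suppressing BlaC, access to the targets becomes a major determinant of the MIC, so we would expect a leaky mutant to be more susceptible. If the secretion defect itself caused the leak, complementation would bring us back towards the parent. If the leak is what allowed the mutant to survive, it would persist, and restoring ESX-5-dependent uptake would hardly make the drug's entry harder. Given the essentiality, we have reason to favour persistence. Slower growth could also lower a resazurin endpoint, but reading against each strain's drug-free wells largely handles that.

Five dilutions centred on the parent reach only fourfold below it. Even a fourfold drop would leave every well inhibited and give us no bracketed MIC, while the two highest concentrations would probably be wasted.

We should expect the complemented strain to lie near the mutant, within about one dilution, and roughly four- to eightfold below the parent. Let's run it at 1, 1/2, 1/4, 1/8 and 1/16 times the parent's MIC. An inherited permeability change is an unproven risk, so I am moderately confident of the direction and less sure of the distance.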